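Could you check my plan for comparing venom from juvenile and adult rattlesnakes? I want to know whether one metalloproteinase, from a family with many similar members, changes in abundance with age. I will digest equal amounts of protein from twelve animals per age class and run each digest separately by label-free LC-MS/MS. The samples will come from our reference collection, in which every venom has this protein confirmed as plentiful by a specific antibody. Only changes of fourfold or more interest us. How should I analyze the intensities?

Ordinary label-free quantification will do the job.

This family causes trouble when you ask whether a member is there at all. Venom from a snake lacking a metalloproteinase gene can still yield traces of peptides assigned only to that protein, so presence calls in separate runs need a comparison of coverage and abundance across samples. Your antibody has already established that every sample contains plenty of the target. You have no absence to call, and trace background could neither create nor conceal a fourfold difference between such strong signals.

Randomize the injection order across age classes, use your usual washes, and inject a pooled sample periodically to follow drift. Filter identifications at a 1% false discovery rate. Choose peptides that are unique to the target and consistently measured, normalize the runs, and summarize those peptides into one log2 abundance per snake.

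Then compare juveniles with adults using Welch's t-test. Report the difference with its confidence interval, and judge it against your fourfold threshold, which is two units on that scale.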